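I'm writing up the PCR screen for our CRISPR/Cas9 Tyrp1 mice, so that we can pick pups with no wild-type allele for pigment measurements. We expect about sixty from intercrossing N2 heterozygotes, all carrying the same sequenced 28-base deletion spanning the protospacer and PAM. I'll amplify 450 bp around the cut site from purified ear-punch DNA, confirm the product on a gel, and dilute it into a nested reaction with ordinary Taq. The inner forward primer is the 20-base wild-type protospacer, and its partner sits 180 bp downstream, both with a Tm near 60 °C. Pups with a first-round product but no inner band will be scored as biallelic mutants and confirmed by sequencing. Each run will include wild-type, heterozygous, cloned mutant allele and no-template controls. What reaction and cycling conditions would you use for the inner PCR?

Your deletion removes the entire binding site for the inner forward primer, so the reaction only has to distinguish a perfect match from an absent site. That makes ordinary Taq suitable, with no need for touchdown cycling or unusually stringent annealing.

In founders, an ear punch could contain several alleles, including small indels that still prime or large deletions that drop out of the first round. Your pups inherit one sequenced allele through the germline, so those concerns do not apply. The 422 bp mutant product may amplify slightly better than the 450 bp product in heterozygotes, but nowhere near enough to hide the wild-type allele, and any heteroduplexes will melt at denaturation. Failed DNA preparations will show on the first gel, while sequencing will catch a heterozygote miscalled because its inner reaction failed.

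The main thing the conditions must accommodate is the abundance of template. A visible first-round product still supplies millions of copies per microlitre after a thousandfold dilution. Another 35 cycles could turn a trace of wild-type carryover into a convincing band, making you discard a true mutant that would never reach sequencing. A short second round should keep such traces faint or invisible while giving heterozygotes a strong band. Dilution also makes the leftover outer primers negligible.

I would use a 25 µL reaction containing standard Taq buffer, 1.5 mM magnesium chloride, 200 µM of each dNTP, 0.2 µM of each inner primer, 0.6 units of Taq and 1 µL of first-round product diluted 1:1,000. Denature at 95 °C for two minutes, then run 20 cycles of 95 °C for 20 seconds, 56 °C for 20 seconds and 72 °C for 20 seconds, finishing with two minutes at 72 °C. On a 2% agarose gel, expect a band of roughly 200 bp from the wild-type and heterozygous controls, and none from the cloned mutant or water.

I am confident this will separate the genotypes you need, with about fifteen of the sixty pups expected to lack the band. Go ahead with the screen and controls as you have written them.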